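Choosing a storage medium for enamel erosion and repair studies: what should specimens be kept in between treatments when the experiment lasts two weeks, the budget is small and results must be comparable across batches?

Use a simple, protein-free artificial saliva, which is cheap and much more reproducible than human saliva. A common recipe is 1.5 mM calcium chloride, 0.9 mM potassium dihydrogen phosphate, 130 mM potassium chloride and 20 mM HEPES, adjusted to pH 7.0 with KOH at the working temperature.

Keep specimens at 37 °C in capped containers, with about 10 mL each and treatment groups separate so that fluoride cannot carry over. Change the solution daily, rinse specimens before returning them, and discard any cloudy solution. For comparability, use the same reagent lots throughout, refrigerate separate calcium and phosphate stocks, and dilute before combining.

This medium rehardens softened enamel somewhat by itself, so include an eroded, untreated control in every batch and keep storage times identical, including weekends. If you are testing a coating meant to guide crystal regrowth, avoid raising calcium, phosphate or pH to speed repair, since mineral may then precipitate on coated and control specimens alike and hide the effect. Check that the medium stays clear for a day at 37 °C without enamel. If you need to pause, or want to measure the treatment's effect alone, keep specimens in a sealed box over wet tissue at 4 °C. Avoid prolonged storage in deionized water, which can dissolve mineral.

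Human saliva is better when the pellicle matters to your question. In that case, collect one pool with the appropriate approval, centrifuge it and freeze aliquots at −80 °C. Using it for just an hour or two before the first acid challenge each day, with artificial saliva the rest of the time, keeps the volume manageable.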